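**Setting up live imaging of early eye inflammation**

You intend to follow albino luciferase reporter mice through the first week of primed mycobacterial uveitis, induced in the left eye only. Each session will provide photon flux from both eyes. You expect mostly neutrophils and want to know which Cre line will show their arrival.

**Problem to avoid:** Despite the abundant neutrophils, S100A8-Cre does not reliably distinguish the acutely inflamed eye in living mice. The cause is unsettled.

**Remedy:** Drive luciferase with LysM-Cre, and expect modest contrast that is greatest around day 2. Leave the right eye uninjected and include primed, PBS-injected shams. Divide each eye's flux by head fur flux, subtract right from left, and compare the result with baseline and sham values. Report it as a relative myeloid signal, and use Ly6G flow cytometry to establish the neutrophil fraction.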